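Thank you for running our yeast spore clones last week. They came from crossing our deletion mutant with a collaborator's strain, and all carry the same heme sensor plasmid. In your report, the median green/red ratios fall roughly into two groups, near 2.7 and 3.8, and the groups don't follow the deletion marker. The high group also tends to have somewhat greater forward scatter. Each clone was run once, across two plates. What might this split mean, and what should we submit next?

The likeliest explanation is a second locus segregating from your collaborator's background, but first compare the groups with the plate map, since a plate effect could look identical.

- HAP1 is a good candidate, because S288C strains carry a defective allele of this heme-responsive regulator. Functional Hap1 lowers labile heme without making cells heme-deficient, so it should track with the 3.8 group. Check parents and clones by PCR, and look for 2:2 segregation of the ratio in complete tetrads. If it tracks, test your deletion among clones sharing a HAP1 allele.
- Growth stage or ploidy could explain the greater scatter. Match harvest densities and check mating types.
- Petites could also differ, so patch the clones on glycerol.

Please submit both parents and four clones per group, in triplicate at OD 0.4 to 0.8, randomized on one plate. Include no-sensor and nonbinding sensor controls for each group. If the split persists only with the working sensor, the high group probably has less labile heme.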